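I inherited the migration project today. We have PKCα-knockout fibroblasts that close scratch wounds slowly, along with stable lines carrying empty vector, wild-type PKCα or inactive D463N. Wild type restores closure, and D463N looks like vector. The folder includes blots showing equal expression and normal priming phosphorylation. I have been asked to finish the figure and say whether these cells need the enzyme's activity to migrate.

What else might D463N have lost? The blots tell me it is made and matured, but they cannot tell me whether it adopts the shapes its partners recognize. Its ATP affinity is down more than 1,000-fold, and its turnover and fractionation are abnormal. D463H is just as inactive, with a roughly 100-fold loss, yet behaves much more like wild type. The answer could therefore depend on which mutant we happened to clone.

My priority is to build D463H and carry it alongside the three existing lines. A lysine mutant would risk adding a priming defect.

Next I need ATP and ADP affinities. Nucleotides stabilize both mutants, so a single thermal shift could falsely reassure me. I will run thermophoresis on 50–100 nM labeled full-length protein in 10 mM MgCl₂, halving the nucleotide stepwise from millimolar levels. Any curve without a plateau gets only a lower bound on Kd.

Then I will calculate occupancy as [ATP]/([ATP] + Kd), leaving out ADP. Assuming 2 mM ATP and a wild-type Kd of 5 µM, a 100-fold loss gives 80% and a 1,000-fold loss gives 29%. That could explain the different behavior, although it is unproven.

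Labs disagree about these alleles, and most cell evidence is from one overexpressing glioma line, so I must check our fibroblasts. I will give 500 nM PMA for 0, 4 and 24 hours and blot for dephosphorylation, degradation and partitioning in 1% Triton X-100. Whichever mutant follows wild type counts most.

Finally, I will repeat the scratches with all four lines at matched expression. Rescue by either mutant makes catalysis dispensable here, though D463H is gain-of-function and might bypass the usual route, so I would look for overshoot at endogenous levels. If both fail despite near-normal regulation of one, I will favor a catalytic requirement and test it with acute inhibition, remembering that ATP-competitive compounds shift conformation too.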